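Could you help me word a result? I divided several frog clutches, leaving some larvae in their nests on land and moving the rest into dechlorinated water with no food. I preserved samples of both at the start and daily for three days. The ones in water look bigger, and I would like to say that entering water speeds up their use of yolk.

Larvae can swallow enough from seemingly clean water to fill their guts and produce feces within two days, while nest siblings stay yolk-packed. Before crediting faster or more efficient yolk use, examine both groups from below under a dissecting microscope, opening opaque bellies. Record yolk, foreign material and feces separately. Base yolk claims only on samples predating foreign material. If the size gap emerges later, report greater growth in water, naming yolk use and incidental feeding as possible causes. How much growth such feeding supplies is still unknown.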